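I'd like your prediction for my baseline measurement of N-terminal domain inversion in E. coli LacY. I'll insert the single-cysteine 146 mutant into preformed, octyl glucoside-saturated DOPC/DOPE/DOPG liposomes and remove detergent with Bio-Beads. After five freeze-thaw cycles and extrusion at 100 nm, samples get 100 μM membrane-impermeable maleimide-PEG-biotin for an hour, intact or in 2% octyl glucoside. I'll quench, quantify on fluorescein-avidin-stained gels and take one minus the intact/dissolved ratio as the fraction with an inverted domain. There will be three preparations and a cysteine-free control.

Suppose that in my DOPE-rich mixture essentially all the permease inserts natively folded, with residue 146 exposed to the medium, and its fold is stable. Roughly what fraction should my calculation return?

Your calculation measures the fraction of residue 146 hidden from the medium at the time of labelling. That equals domain inversion only if the rest of the protein still faces the expected way.

One way to break that link is for whole molecules to insert backwards. That could matter in other lipid mixtures, but insertion into preformed, detergent-saturated liposomes tends to be directional, and your premise excludes it here. Immediately after the Bio-Beads, intact and dissolved samples should label about equally.

The larger problem comes next. Freezing and thawing ruptures and fuses vesicles, and extrusion breaks and reseals the resulting membranes. A patch of bilayer can close with either face outward, so a perfectly folded permease can end up with residue 146 in the lumen without any helix crossing the membrane. Turning just a fifth of the protein inward would give an apparent inversion of 0.2, and five cycles followed by extrusion are likely to bring orientation close to random. Your impermeant probe would then label about half the cysteines in intact vesicles and all of them in detergent. Any remaining inner lamellae would hide a little more. The cysteine-free control would not reveal this.

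I would expect roughly 0.5, even though the true fraction with an inverted domain is essentially zero. Incomplete scrambling would put it somewhat lower. To get a useful baseline, freeze-thaw and extrude the liposomes before inserting the protein, then label them fresh after detergent removal. Comparing aliquots taken before and after your present treatment should show the value rising from near zero towards one half. I would also run a cysteine on a cytoplasmic loop of the C-terminal bundle in parallel, since reorientation of the whole protein hides both sites equally, whereas N-terminal inversion selectively hides 146.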